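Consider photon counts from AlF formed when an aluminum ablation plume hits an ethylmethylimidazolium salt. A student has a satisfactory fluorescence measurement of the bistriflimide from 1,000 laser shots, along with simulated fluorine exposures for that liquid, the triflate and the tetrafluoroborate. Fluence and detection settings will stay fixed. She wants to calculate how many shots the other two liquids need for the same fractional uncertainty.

Write counts per shot as S = kEc, where k is instrumental, E is exposure and c is effective yield per exposure. Dividing by the reference gives r = (E/E₀)(c/c₀). Simulation supplies only the first factor, while the second can change tenfold or more even between CF₃-bearing anions. Hence r must come from measurement: initially 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate.

Over N shots with background B per shot, signal-to-noise is S√N/√(S + B). She therefore needs 1,000/r shots when signal dominates, or 1,000/r² when background dominates. These starting ratios are thinly supported, so she should verify them by alternating sample and reference.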